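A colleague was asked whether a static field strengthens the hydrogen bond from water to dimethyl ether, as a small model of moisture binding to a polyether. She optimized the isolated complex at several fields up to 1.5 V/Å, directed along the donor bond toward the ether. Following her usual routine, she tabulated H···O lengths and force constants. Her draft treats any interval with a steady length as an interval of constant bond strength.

The draft's conclusion does not follow from these quantities. A field can polarize the donor and deepen the binding while the contact length hardly moves. The force constant cannot settle the matter either, since it measures how sharply the well curves near its bottom.

The essential addition is a pair of monomer calculations at every field. She should relax water and ether separately with their dipoles aligned, obtain CCSD(T) energies at the basis set limit for all three species, and report D(F) = E_water(F) + E_ether(F) − E_complex(F). Reusing zero-field monomers would credit the bond with stabilization that the separated molecules also enjoy. Her caption should say that D includes deformation and reorientation costs.

She should then identify the donor O–H stretch from its displacements and plot its shift beside D, with free water as a control. In simple dimers, the red shift follows binding qualitatively beyond about 0.5 V/Å but can falsely suggest strengthening near that value. The evidence covers few systems, so she should check where her two curves agree and trust D elsewhere.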